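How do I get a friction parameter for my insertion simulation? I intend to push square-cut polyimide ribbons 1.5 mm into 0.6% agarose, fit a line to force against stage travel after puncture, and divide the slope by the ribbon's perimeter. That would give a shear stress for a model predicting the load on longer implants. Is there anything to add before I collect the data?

Change the tip and look at the crack before fitting. Your calculation assumes that travel equals added buried length and that this length accounts for the added force. Square ends in this gel open conical cracks, advance much less than the stage, and build roughly tenfold the force of sharp, thin tips. Your model would inherit all of that as shaft friction.

Use a 20° point, 12.7–50.8 µm thick, which cuts straight at nearly constant force. The thinner end of that range buckles more readily.

Results aren't uniform between labs, so collect several entry and withdrawal traces in fresh gel. Film repeats with DiI (2 mg/mL in ethanol), accepting them only if forces match. Sharpen further if cones appear. For a substantial withdrawal pull or a climb without cones, try lubrication and reimage. Neither crack shape nor a weak pull rules out friction during entry.

The level trace is established only for short insertions, and even a sharp probe's force can rise about fivefold across 6 mm of agar. Calibrate your model with these checks at the depth, speed and material it must represent.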